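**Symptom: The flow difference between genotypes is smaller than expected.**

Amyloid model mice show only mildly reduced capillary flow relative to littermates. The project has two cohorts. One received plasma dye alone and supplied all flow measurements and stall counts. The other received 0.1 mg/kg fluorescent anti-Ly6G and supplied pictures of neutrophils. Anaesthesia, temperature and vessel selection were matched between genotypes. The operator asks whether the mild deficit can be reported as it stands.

**Assessment:** A deceptively small deficit can arise when flow is recorded in mice already carrying anti-Ly6G. Even a labelling dose can lift flow in amyloid animals, probably by reducing neutrophil adhesion, while leaving controls with their few stalls unchanged. That effect rests on little evidence and results differ between labs, so check it with pre- and post-injection recordings if you ever take flow values from labelled mice.

In this project, all the numbers came from the cohort given only dye. Antibody given to other animals cannot have rescued their flow.

**Action:** Continue with the standard analysis.

1. Average the flow measurements within each mouse.
2. Express the deficit as 1 − (model mean)/(littermate mean), with a confidence interval based on the number of mice.
3. Compare the fraction of stalled capillaries per mouse between genotypes.
4. Note in the methods that the measured cohort received no antibody.

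Report the mild deficit as found. Do not adjust it upwards or describe it as an underestimate caused by labelling.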